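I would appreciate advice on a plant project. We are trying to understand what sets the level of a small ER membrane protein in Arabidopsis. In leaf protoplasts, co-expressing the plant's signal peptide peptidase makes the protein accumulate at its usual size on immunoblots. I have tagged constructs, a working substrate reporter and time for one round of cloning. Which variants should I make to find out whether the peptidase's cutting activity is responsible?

The standard choice is to mutate each catalytic aspartate, but those residues can also help an enzyme grip and protect a partner it never cuts. Both mutants could then lose the effect even though cleavage plays no part. This is documented for one mammalian pair, so test it directly in your plant system.

1. Clone both aspartate mutants, an active variant altered near an aspartate and, most importantly, several PAL-motif variants with the aspartates intact.
2. Run all of them against your reporter. Choose a PAL variant with no detectable cleavage and normal ER expression.
3. Blot the target in independent protoplast batches. Use normalized levels to find R = (mutant − vector)/(wild type − vector), with a confidence interval.
4. Co-immunoprecipitate each variant with the target, adjusting for how much target you recover.

An inactive variant with R near one shows that cutting is not needed. If all inactive variants bind without raising the target, favor proteolysis. If none binds or raises it, the cause is unresolved. Check transcript levels before calling the effect stabilization.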